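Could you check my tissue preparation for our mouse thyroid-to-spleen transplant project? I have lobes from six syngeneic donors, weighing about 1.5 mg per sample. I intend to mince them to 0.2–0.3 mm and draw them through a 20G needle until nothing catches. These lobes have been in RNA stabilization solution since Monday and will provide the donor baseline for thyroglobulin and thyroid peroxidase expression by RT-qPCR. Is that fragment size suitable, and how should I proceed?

Mince them finely, just as you propose. Small pieces become a problem when living thyroid has to establish itself in the spleen. There, fragments around 0.2 mm tend to be lost, probably because cutting injures so many follicles and capillaries, and pieces near 0.7 mm are preferred. Experience with that is mixed across labs, so check it in a pilot when you prepare live grafts. Your lobes are already in stabilization solution and are destined for extraction. No follicle has to survive, and thorough disruption helps recover the RNA.

1. Clean the bench and instruments to remove RNases, and label one tube per donor. Choose a column kit intended for small tissue inputs.
2. Lift each lobe from the solution, blot it, and trim away any attached fat or muscle, which would dilute the thyroid signal.
3. Mince it with a fresh blade and transfer every piece promptly into the kit's specified volume of lysis buffer, adding reducing agent if directed.
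4. Grind with a small pestle, since stabilized tissue is firmer than fresh tissue. Then pass the lysate through your 20G needle five to ten times, until it is uniform.
5. Spin out the debris and purify the supernatant according to the kit instructions, including DNase treatment. Elute in a small volume.
6. Measure RNA concentration and integrity, then store aliquots at −80 °C. Take one sample this far before processing the rest, so that you can correct any incomplete lysis.
7. Reverse transcribe equal amounts of RNA. Run both targets alongside validated reference genes, with controls lacking template and controls lacking reverse transcriptase.
8. Subtract the mean reference Ct from each target Ct, and report these normalized values for each donor as your baseline.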